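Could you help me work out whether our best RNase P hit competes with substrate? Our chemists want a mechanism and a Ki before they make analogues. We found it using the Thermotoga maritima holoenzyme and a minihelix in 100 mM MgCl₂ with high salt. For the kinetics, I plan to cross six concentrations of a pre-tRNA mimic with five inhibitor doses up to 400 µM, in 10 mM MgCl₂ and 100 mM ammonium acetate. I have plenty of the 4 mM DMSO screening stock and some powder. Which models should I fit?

Settle the solvent before fitting anything. Your design needs 100 × 0.4 mM / 4 mM = 10% DMSO. That can be harmless with a minihelix in high salt, yet your new conditions may tolerate only about 2%. Matching the vehicle across wells would leave you with constants for an enzyme that is already inhibited, if the rates are measurable at all.

1. Measure initial rates with the mimic in the kinetics buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. Include your lowest substrate concentration, where any weakening of binding would show most. Use only levels that match the solvent-free rate.
2. If 10% fails, remake the stock from powder. You need 20 mM for 2% DMSO, or 40 mM for 1%. Otherwise, try PEG 200 at up to 10% final, after confirming solubility and titrating it likewise.
3. Collect your grid within the linear phase at constant solvent, alongside a solvent-free series.
4. Fit competitive, uncompetitive and mixed models globally. Do not expect the screening potency to carry over.
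5. Verify inhibition on a denaturing gel, and test binding to enzyme and substrate separately, since a compound that sequesters substrate can look competitive.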